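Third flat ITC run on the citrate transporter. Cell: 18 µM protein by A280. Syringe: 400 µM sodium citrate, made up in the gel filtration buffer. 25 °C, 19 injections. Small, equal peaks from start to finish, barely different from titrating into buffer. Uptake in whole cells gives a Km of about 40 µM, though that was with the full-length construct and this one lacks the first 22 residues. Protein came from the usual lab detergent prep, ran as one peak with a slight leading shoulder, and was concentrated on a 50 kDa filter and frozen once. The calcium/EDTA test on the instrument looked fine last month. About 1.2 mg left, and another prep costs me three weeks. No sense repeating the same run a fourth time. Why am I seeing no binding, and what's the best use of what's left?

My best bet is that the experiment is too dilute to show binding. If Kd is near 40 µM, your c value is only 0.45, and citrate finishes at about 70 to 80 µM. With a modest enthalpy, that gives small, nearly equal peaks. Km is also only a rough guide, so binding could be much weaker.

Next I'd suspect the buffer. Many citrate transporters need sodium, a particular pH or a divalent metal, while magnesium or calcium competes if free citrate is the substrate. Match the conditions that support uptake. After that comes inactive protein, either from detergent and freezing, as the shoulder hints, or from the truncation. Also check whether the usual prep contains cholesteryl hemisuccinate (CHS). It concentrates in micelles, and its succinate might compete with citrate if the site is accessible from the membrane.

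Spend about 150 µg before doing more ITC. Run a thawed sample on analytical gel filtration, then do nanoDSF or a CPM thermal shift with 0, 0.1, 1 and 10 mM citrate, with and without the coupling ion at matched ionic strength. A dose-dependent shift identifies your buffer, although no shift doesn't exclude binding. Meanwhile, test the truncated construct in whole-cell uptake alongside full length, checking expression. That costs no purified protein.

If you see a shift, do one low-c titration with 40 to 50 µM protein and 5 mM citrate in the syringe, fixing n in the fit. For a 50 kDa protein and a 300 µL load, that takes about 0.7 mg. Run at 15 °C in case the enthalpy is near zero at 25 °C. Match the pH carefully after dissolving the citrate, and run a new blank. Concentrating also enriches detergent, so use a 100 kDa filter if it retains your protein, and keep the flow-through.

If there is no shift, save the remainder for proteoliposome uptake with labelled citrate, which needs only tens of micrograms. Should the truncation fail in cells, make full length next. If it works in cells but not after purification, try LMNG or added lipid, and measure it unfrozen. If you use CHS, omit it from part of that prep from solubilisation onward and compare binding.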